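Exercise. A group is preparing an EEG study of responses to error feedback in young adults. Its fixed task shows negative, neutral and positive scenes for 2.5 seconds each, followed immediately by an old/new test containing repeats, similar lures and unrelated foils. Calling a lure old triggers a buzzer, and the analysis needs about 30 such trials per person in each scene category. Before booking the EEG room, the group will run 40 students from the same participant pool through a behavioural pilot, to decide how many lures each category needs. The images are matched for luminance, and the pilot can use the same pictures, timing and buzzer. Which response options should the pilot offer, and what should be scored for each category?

The quantity the group needs is the number of buzzers each person will hear in each scene category. A buzzer follows an old response to a lure, so the pilot has to predict how often that response occurs in the EEG task.

With similar lures in the test, it is tempting to offer old, similar and new, and calculate a lure discrimination index. But imagine a student who finds a picture familiar yet slightly wrong. Given three buttons, she may choose similar, whereas with two she may well choose old. The extra button changes the error rate, perhaps differently for emotional and neutral scenes, and we could not recover her two-button choices afterwards. Confidence ratings could likewise change her pace and caution.

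Should we correct for response bias by subtracting old responses to foils? That would help in a study of memory, but a buzzer caused by guessing still supplies a trial. Similarly, negative scenes may have more confusable lures than neutral ones, but that is part of the yield we want to measure. The buzzer may make people more cautious, and keeping it in the pilot captures that. The participant pool, pictures and timing already match, and wearing a cap seems unlikely to shift choices greatly.

The pilot should therefore offer only old and new, with the same instructions and buzzer. For each student and category, score the number of lures called old divided by the number presented, uncorrected, keeping missed responses in the denominator. Take two precautions when converting this into list length. Use a rate near the low end of the students' range, since the average would leave about half of them short, and allow for EEG trials lost to artefacts. For illustration, a rate of one quarter with four fifths of trials retained requires 150 lures in that category. I am confident about the response format and score, though less sure of the exact yield if the final list is much longer than the pilot's.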